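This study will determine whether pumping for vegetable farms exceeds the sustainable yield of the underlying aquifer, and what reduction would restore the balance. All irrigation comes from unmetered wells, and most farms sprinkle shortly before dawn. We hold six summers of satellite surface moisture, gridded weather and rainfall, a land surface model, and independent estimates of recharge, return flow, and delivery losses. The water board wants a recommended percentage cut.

Any error in irrigation passes into the recommended cut, so we will settle application timing first. Modeled soil can stay drier under constant input than under equal pulses. Because 0.01 cm³/cm³ can represent 20% or more of irrigation, ignoring dawn watering could overstate pumping by roughly half and create a false deficit, even with excellent weekly correlation.

Support for this effect is mixed across labs, so analysts must measure it locally. We will run equal totals under dawn and constant schedules, vary the total to obtain S = Δmoisture/Δirrigation, and approximate the error as (dawn moisture − constant moisture)/S at overpass times. We will also check offsets over unirrigated land and seasonal bias against synthetic truths.

The retrieval will apply about 100 candidate amounts per 20-day window during the farms' actual hours. Weights will be proportional to exp(−Σ(observed − simulated)²/(2σ²)), with σ the observation error standard deviation. Irrigation will equal weighted mean input minus rain, with states resampled between windows.

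We will then add delivery losses, credit return flow, and compare net withdrawal with sustainable yield, reporting the cut as a range across plausible schedules.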